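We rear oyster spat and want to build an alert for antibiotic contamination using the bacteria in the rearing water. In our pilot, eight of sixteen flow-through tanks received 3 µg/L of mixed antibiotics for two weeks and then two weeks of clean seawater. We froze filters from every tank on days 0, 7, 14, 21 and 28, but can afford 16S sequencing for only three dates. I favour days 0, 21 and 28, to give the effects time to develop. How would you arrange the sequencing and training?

Sequence day 14 first, and label water by its own divergence from same-day controls. Antibiotic effects often linger in animals, but water can resemble controls within a week of washout. Your proposed dates could leave you with no detectably disturbed samples at all.

1. Sequence treated and control tanks from day 14, then day 0. Use the third date for day 21 if you want to test fading, or day 7 if early warning matters more. Keep the other filters frozen.

2. Reserve two treated and two control tanks, with all their dates, for testing.

3. In the twelve training tanks, subsample to equal read depth and calculate Bray–Curtis dissimilarities. Run PERMANOVA within each date, permuting whole tanks. Same-day controls are essential because untreated water also drifts.

4. Compare treated-to-control distances with control-to-control and baseline distances. Read R², the treatment sum of squares divided by the total, alongside p. Chance gives an average of 1/(n−1), about 0.09 here.

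5. Label baseline and control samples undisturbed. Label treated day 14 samples disturbed once their divergence is confirmed. Treat day 7 as uncertain unless it clearly diverges, because low doses can take two weeks to show.

6. Provisionally label washout water "no detectable disturbance", changing that only if excess divergence remains. Omit ambiguous sets and record exposure history separately. Control-like positives would probably raise false alarms and encourage the model to learn tank identity.

7. Train the model, then check that scores in the reserved treated tanks rise during exposure and, if you sequenced washout, fall afterwards.

The timings come from sparse evidence in freshwater fish tanks, where limited statistical power may explain some of the apparent fading. Your date-by-date comparisons will show whether they hold for oysters. Measure them again if you move to recirculation, and do not take normal-looking water as proof of recovered spat.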